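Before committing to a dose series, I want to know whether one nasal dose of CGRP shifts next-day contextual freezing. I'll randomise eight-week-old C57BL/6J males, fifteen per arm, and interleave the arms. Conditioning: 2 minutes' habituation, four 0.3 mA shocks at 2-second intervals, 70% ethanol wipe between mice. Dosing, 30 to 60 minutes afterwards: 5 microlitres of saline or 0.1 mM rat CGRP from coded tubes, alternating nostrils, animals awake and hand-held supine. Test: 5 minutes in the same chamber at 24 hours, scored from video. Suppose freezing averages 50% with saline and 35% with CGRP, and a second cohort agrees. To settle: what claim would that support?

The dose is 0.5 nmol, roughly 2 micrograms per mouse. It comes after training, so it cannot change how the shocks were felt or initially encoded. CGRP is also cleared quickly enough that a direct effect on movement a day later is unlikely.

Holding an awake mouse supine is stressful, and at 30 to 60 minutes the memory is still consolidating. Could the handling produce the difference? It would have to differ systematically between arms, but both get the same hold, volume and timing, in interleaved order, and coded tubes prevent me from treating one arm differently. Whatever restraint does to consolidation is already included in the saline figure of 50%. That figure also leaves plenty of room for freezing to move in either direction. Handling therefore does not explain the gap.

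The drop is 15 percentage points, or 30% of the control value. Assuming a between-mouse standard deviation of roughly 15 points, fifteen per arm gives a standard error of about 5.5 points for the difference. With a second cohort agreeing, chance is an unlikely explanation.

The result would justify the dose series and support this claim: a single 0.5 nmol intranasal dose of CGRP, given 30 to 60 minutes after conditioning, reduces contextual freezing at 24 hours relative to saline in young adult male C57BL/6J mice, consistent with weaker consolidation of the fear memory.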